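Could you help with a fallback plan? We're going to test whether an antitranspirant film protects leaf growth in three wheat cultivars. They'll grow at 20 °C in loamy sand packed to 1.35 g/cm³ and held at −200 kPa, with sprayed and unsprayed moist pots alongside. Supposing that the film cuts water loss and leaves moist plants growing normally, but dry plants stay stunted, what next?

Spray injury would be the usual suspect, but normal growth in your sprayed moist pots would argue against it.

Notice that you're relieving just one consequence of a treatment that has several. When another is enough to cause the symptom, even a working remedy looks useless. Your film saves water, but at a fixed soil moisture it can't make the ground easier to penetrate. You could therefore discard it after a test in which water was never the main limit.

Loamy sand at that loose packing can go from roughly 0.3 to 1 MPa in penetration resistance as it reaches your target. Well-watered wheat already makes shorter leaves and fewer tillers at 0.75 MPa, so your cultivars may mostly be responding to hardness.

Before raising the dose, take penetrometer readings in both watering treatments and compare root diameters at equal nitrate supply. Thickening of 10–20% in dry pots points to impedance, since water shortage alone tends to leave roots unchanged or thinner. If you find it, retest the film at the same matric potential in vermiculite, which barely hardens.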